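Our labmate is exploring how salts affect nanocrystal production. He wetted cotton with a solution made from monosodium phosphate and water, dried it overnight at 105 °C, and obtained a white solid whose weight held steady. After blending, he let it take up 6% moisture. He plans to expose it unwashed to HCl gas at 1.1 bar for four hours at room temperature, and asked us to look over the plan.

He can proceed as planned. Sudden blackening in HCl is a concern when cellulose has been heated with urea and phosphate and still carries urea or its breakdown products. Those mixtures need two to three days in the oven. His solution contained only phosphate salt and water, so there is no urea to decompose, and overnight drying is sufficient.

He should run the four-hour hydrolysis, supplying enough gas to maintain pressure because phosphate consumes some acid. He can then purge, suspend, neutralize and wash the solid in the normal way.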